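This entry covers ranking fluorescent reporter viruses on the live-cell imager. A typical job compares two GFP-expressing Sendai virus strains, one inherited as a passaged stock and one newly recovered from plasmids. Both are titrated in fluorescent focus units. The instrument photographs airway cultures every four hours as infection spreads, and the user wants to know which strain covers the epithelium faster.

1. Set up both viruses at MOIs of 0.001, 0.01 and 0.1, in triplicate within one culture batch. Focus counts overlook defective interfering particles, which can suppress spread even at the customary 0.01.
2. Declare 0.001 the main comparison before imaging, because the fewest infected cells start with a defective passenger there. Support for this exact dose is limited, and the series tests it.
3. Multiply MOI by counted cells to get the inoculum. Check that every lowest-dose culture develops foci, since failed infection mimics slow spread. If any fails, raise that dose about threefold for both viruses.
4. Overlay log fluorescent area across doses and test for a strain-by-dose interaction, allowing for repeated imaging. Extra virus should bring the peak earlier, so a lower peak is suspicious.
5. Read a deficit confined to higher doses as a probable stock artifact. A gap at all doses before saturation supports a strain difference, and one only at 0.001 may reflect real differences in spread.
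6. Repeat the extreme doses with an independent stock if interference is suspected. A vanishing deficit implicates the original preparation.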